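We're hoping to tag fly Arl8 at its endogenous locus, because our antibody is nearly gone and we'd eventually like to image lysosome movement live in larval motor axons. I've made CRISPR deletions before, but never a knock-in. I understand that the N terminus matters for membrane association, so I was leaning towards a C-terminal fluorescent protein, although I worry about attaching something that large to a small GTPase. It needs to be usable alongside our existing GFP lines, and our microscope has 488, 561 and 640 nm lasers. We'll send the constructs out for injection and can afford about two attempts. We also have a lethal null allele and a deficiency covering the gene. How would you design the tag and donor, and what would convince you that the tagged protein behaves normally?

I'd fuse mScarlet-I to the C terminus through a flexible glycine/serine linker of 10 to 15 residues. It's bright, monomeric and suits your 561 laser, and C-terminal Arl8 fusions are widely used, although they can partly impair function.

Choose a guide cutting within about 10 bases of the stop codon, and sequence that region in the injection stock. Use a plasmid donor with roughly 1 kb arms, destroy the guide site in it and retain the native 3' UTR. A scarless piggyBac 3xP3-DsRed cassette makes screening easy, but excise it before testing. Keep two independent lines and sequence across both arms.

I'd be convinced if the tag over your null, and over the deficiency, gave fertile adults at Mendelian ratios, with normal larval crawling and no axonal Bruchpilot accumulations. Compare against a wild-type allele over each. Puncta should overlap a green lysosomal marker, whose speed and flux should match untagged larvae. Save your remaining antibody for comparing protein levels and checking for cleavage.

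Hold the second injection until you've seen the result. If the fusion is functional but dim, try HaloTag with a far-red dye. If it impairs function, use a small ALFA or HA tag to replace the antibody, and track lysosomes live with LysoTracker.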